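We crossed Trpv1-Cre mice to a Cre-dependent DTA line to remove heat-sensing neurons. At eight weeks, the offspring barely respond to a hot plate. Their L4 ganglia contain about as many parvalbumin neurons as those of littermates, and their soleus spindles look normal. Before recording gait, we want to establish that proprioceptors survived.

Cre records past expression. Some embryonic proprioceptors express Trpv1, and these supply back muscles and contact median motor column neurons. A ganglion count pools all muscle targets, so:

Pooled loss = subtype share × fraction killed.

Back-type shares are roughly 10% at L3-L4 and 60% mid-thoracically. If half died, counts would fall by 5% and 30% respectively, leaving soleus normal.

Actual killing is unknown, so compare with littermates where loss would show. Count parvalbumin neurons in T6-T9 ganglia, innervated spindles and tendon organs in erector spinae, and VGLUT1 boutons on median column motor neurons.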